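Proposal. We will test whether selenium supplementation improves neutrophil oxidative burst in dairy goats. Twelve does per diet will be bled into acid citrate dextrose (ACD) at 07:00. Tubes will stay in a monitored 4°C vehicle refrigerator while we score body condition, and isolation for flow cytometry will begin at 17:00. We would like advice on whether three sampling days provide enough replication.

Review. Overheating in transit is the usual objection to farm sampling, but the monitored refrigerator answers it. My concern is the ten hours during which active material sits unprocessed. Cold slows reactions and rearrangements without necessarily stopping them, so the starting state dwindles and later ones accumulate. In drug delivery, for instance, peptide–RNA particles can become less toxic over weeks in the refrigerator, probably because free peptide joins the particles or sticks to the tube.

Here the starting state is a living neutrophil, and the later one is a cell undergoing apoptosis. I suspect that burst will read low on both diets, possibly hiding a benefit. More sampling days would only repeat that bias.

In healthy cattle, refrigeration in either ACD or EDTA fails to preserve neutrophils for a working day. Viability is about 90% up to three hours and around 80% at six, and a third or more of the cells are apoptotic by twelve. Goats need their own check, so process paired tubes immediately and at the longest intended delay, counting cells negative for both annexin V and propidium iodide as viable. Meanwhile, budget for a driver so that isolation starts within three hours of the first bleed, and balance delays between diets. Choose the number of sampling days from the variation under that schedule.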